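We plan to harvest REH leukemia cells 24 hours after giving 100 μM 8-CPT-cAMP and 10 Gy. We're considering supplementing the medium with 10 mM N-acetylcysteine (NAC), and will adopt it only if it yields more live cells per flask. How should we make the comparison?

This resembles a blocker experiment, where an unintended action can be mistaken for the intended one. Some calcium channel blockers, for instance, also shrink a neuron's voltage spike, probably exaggerating their target's share of calcium entry. In your cells, NAC with 8-CPT-cAMP causes apoptosis even without radiation, falsely suggesting that protection needs reactive oxygen species. Testing that mechanism calls for ascorbate and an unirradiated combination control.

But misattribution requires an attribution, and you are only asking about yield. Cells killed by the pairing are real losses that belong in your answer.

So seed replicate flasks equally, treat them with and without NAC, and count dye-excluding cells at harvest. Expect fewer with NAC, and if so, leave it out.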